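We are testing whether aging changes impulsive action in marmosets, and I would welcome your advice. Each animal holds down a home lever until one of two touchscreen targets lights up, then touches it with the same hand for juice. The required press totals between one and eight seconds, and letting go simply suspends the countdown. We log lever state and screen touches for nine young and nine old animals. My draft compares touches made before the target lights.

Make early lever releases followed by a quick re-press a primary outcome, next to early touches. A marmoset that lets go and thinks better of it has begun a response that the screen never sees. In nose-port tasks such canceled responses outnumber finished ones severalfold, so touches alone could conceal an age difference.

Go through the lever record and separate releases ending in a prompt re-press without a touch from those ending in a pre-cue touch. Before unmasking age, use the release durations to exclude switch bounce and long breaks. Express each type as events per trial for each animal, including repeats and omitting correction trials.

Decide in advance what counts as a long press, because that is where a difference is most likely to show. Fit age, press length and their interaction, allowing for sex and repeated observations. Look at individual animals, trials finished and response speed, then present both outcomes.

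Support for this scoring comes from rodent ports, so confirm on video that releases look like aborted reaches rather than slipping grip. Record general activity separately if restlessness is a competing explanation.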